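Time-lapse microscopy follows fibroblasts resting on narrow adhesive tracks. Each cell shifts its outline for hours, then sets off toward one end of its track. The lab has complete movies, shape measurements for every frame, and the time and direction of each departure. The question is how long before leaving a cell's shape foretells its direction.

Sample windows on a fixed clock throughout every rest, using only earlier frames and ignoring when departure comes. Label each with the eventual direction, and with left, right or still resting at several horizons.

To see why, imagine that shape drifts slowly and departure requires both a lopsided outline and a rare, unrelated trigger. Every leftward departure then follows a leftward bulge, although most bulges simply subside. Counting backward from departures measures P(bulge | departure), while forecasting needs P(departure | bulge). The first stays high for as long as shape persists, even when the second is tiny. Permuting labels cannot distinguish them.

Accordingly, score the reduction in log loss that shape provides on held-out cells, at natural frequencies, treating direction and timing separately. Judge any departure-aligned curve against a simulation that uses fitted transitions between shape states and an independent trigger, releasing lopsided cells at the observed departure rate. A matching curve means that shape memory suffices to explain it.

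Shape may truly predict when rests last about as long as that memory. Only simple models back this procedure, so check it on new movies.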